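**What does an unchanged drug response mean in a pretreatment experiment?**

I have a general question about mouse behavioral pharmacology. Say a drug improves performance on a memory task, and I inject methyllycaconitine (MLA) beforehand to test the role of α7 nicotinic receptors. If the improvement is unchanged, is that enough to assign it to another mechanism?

**Best answer:** No, because most receptors may have stayed available. Modest evidence suggests that MLA, for all its in vitro potency, occupies only about one sixth of mouse brain α7 receptors at 10 mg/kg.

Its record differs across labs, so try your dose, route, timing and task with a proven selective α7 agonist, including agonist-only and vehicle groups. If MLA spares that benefit too, your test is uninformative. For future experiments, measured brain occupancy is a workable guide: subcutaneous NS-6740 at 10 mg/kg covers nearly all these receptors. Without confirmed blockade, treat the mechanism as open.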